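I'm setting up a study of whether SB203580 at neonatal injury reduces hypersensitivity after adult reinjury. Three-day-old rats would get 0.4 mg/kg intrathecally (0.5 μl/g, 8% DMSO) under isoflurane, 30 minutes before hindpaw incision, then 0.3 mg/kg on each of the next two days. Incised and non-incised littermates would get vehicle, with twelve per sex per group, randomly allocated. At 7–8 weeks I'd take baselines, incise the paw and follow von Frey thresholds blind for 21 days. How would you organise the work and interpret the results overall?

I'll start with amounts. A pup of roughly 8 g receives 4 µl containing 3.2 µg of drug, about 2 mM. Mixing into a few tens of microlitres of cerebrospinal fluid gives roughly 1% DMSO and a few hundred micromolar drug, before tissue uptake and clearance over hours.

Could that kill developing neurons? To mimic protection, damage would have to alter paw responses seven weeks later. Three brief exposures make that unlikely, and damage on that scale would probably also disturb baseline thresholds or gait. Both incised groups share the needle, solvent and anaesthetic, so only drug-specific toxicity escapes the controls. Spinal cell-death staining in a few extra pups would check it.

I take selectivity more seriously, because those initial concentrations far exceed what p38 inhibition needs, and neurons also express p38. That limits a microglial claim, although the treatment comparison remains valid.

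I would run the 72 rats in staggered cohorts across roughly eight to ten litters, balancing groups within litter and sex, and reincise the same paw. A non-incised drug group would add 24 rats and show whether any effect is specific to prior injury. My main outcome would be the area under the 21-day threshold curve, viewed in grams and relative to baseline, since neonatal incision can raise baselines.

I would first confirm that neonatal incision worsens adult hypersensitivity, then compare drug with vehicle in incised rats. A shift towards the non-incised curve would support prevention of priming, probably through spinal p38. I would test the treatment-by-sex interaction before pooling, since protection may well be stronger in males.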